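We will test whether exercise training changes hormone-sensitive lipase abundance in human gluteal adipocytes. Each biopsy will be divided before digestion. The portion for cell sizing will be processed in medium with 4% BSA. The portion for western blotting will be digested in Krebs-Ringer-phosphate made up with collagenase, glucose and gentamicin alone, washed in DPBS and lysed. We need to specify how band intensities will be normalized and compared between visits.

Band intensities will be normalized to total lane protein in the standard way. That denominator is biased when the cells being lysed have been isolated with BSA, because albumin can remain after washing and is counted by protein assays and stains. In this design, the tissue is divided first, and only the sizing portion meets BSA. The blotted cells have no added albumin to retain, and its presence is harmless for measuring diameters. No additional washes or albumin controls are therefore needed.

We will load 10 µg per lane by BCA assay, placing each participant's baseline and post-training samples on the same gel. Stain-free total protein will be imaged directly after transfer, and the lipase band will be measured within the linear range of detection. Each background-subtracted band will be divided by its lane's total protein signal.

For each participant, we will take the logarithm of the post-training value divided by the baseline value. The mean of these log ratios, with its confidence interval, will be reported without any adjustment for albumin.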